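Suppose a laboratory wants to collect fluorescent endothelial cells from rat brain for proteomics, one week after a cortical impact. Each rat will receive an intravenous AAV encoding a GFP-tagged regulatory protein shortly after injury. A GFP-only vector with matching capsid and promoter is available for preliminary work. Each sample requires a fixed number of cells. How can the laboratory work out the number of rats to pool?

Start with what gets counted. A cell scores as labeled when it holds enough GFP to be detected. Let E be the number of endothelial cells in the sampled region and O the number of other cells, and let p and q be their respective chances of scoring positive. The labeled total is L = Ep + Oq, and its endothelial share is f = Ep / L.

If a fraction r of those cells survives isolation, each rat supplies Lfr labeled endothelial cells. A sample of T cells therefore needs n = T / (Lfr) rats, rounded up.

Taking L and f from the reporter assumes that changing the cargo leaves p and q alone. That assumption can fail badly. In mice a week after stroke and intravenous PHP.eB, f is about 0.5 for GFP alone and about 0.01 for NeuroD1-GFP under the same promoter. At equal L and r, the pool would be fifty times too small. Healthy animals are no substitute either, as their reporter value is only a few percent. The discrepancy could be quite different, or absent, in rats with another injury and cargo, so the terms have to be measured there.

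1. Give each vector to its own group of about three injured rats, using the intended dose, route and injection time. Give the reporter to healthy rats too, to separate out the injury's effect.

2. On day 7, stain matched lesion regions for GFP, CD31, NeuN and the regulatory protein.

3. For each vector, estimate L for the region to be dissected, and calculate f as cells positive for both GFP and CD31 divided by all GFP-positive cells.

4. Calculate a provisional n using the laboratory's usual recovery, then check the actual yield by cytometry on a trial preparation.

Set the pool size from the yield of injured rats carrying the tagged regulatory protein.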